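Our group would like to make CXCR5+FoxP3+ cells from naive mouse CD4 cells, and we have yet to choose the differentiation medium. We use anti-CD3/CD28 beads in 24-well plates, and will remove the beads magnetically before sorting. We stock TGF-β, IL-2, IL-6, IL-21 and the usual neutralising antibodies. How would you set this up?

Beads might be expected to interfere with sorting, but your magnet step takes care of them.

Think instead about the double requirement. With two markers to obtain, it is natural to pick an inducer for each, yet each inducer also reaches the machinery behind the other marker and may turn it down. In antibody-coated wells, extra IL-2 favours FoxP3 but represses CXCR5, whereas anti-IL-2, or IL-6 with IL-21, costs the cells their induced FoxP3. I suspect that a full cocktail would likewise leave your bead cultures mostly with one marker or the other.

What works on coated plates is TGF-β from the moment of activation, which gives both markers in about 40% or more of cells by day 3.5. Begin at 5 ng/mL, with 10 µg/mL each of anti-IFN-γ and anti-IL-4, and add nothing else. This relies on the cells' own IL-2, which beads and larger wells may change. So pilot a few cell densities alongside a reference of 4×10⁴ cells in 200 µL, in flat-bottom 96-plate wells coated with 2 µg/mL each of anti-CD3 and anti-CD28. Surplus FoxP3-only cells would suggest too much IL-2, and surplus CXCR5-only cells too little. Choose the density that best matches the reference.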